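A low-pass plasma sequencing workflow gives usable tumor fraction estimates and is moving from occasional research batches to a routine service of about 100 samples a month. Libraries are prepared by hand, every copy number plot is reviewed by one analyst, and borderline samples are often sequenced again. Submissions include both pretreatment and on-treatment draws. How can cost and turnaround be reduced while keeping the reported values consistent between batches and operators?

I'd start by cutting the repeat sequencing and the review of every plot, then move to one fixed weekly batch. Those changes need little investment, and at 100 samples a month they will probably save more than a robot would.

Borderline results usually reflect systematic bias or too little tumor, and more reads fix neither. Check your past repeats to see how often they changed a report. Then resequence only for inadequate read counts, and remake only for failed library QC.

Establish detection and quantification limits with healthy plasmas kept out of the panel of normals, a dilution series and patient samples independently known to have low burden. The nominal limit is 3%, but in some workflows ichorCNA levels off near 5% in patients even when healthy plasma reads lower. Report results as quantified, detected but not quantifiable, or not detected. Values on a plateau shouldn't count as detections, and even zero doesn't exclude tumor DNA.

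Route samples by purpose. Pretreatment draws suit low-pass sequencing and give you each patient's copy number profile. On-treatment draws often fall below its limit, so when the baseline is low or the question is residual disease, go straight to ddPCR or a targeted panel.

Run about 24 samples a week in plates with multichannel pipettes, premade mixes and unique dual indexes. Fix the input, polymerase, cycle number and depth, at around 10 million pairs. Include a healthy plasma pool and a positive control clearly above your floor, around 10%, in each batch, and chart both. Sharing a flow cell is usually better than waiting to fill one. If hands-on time remains the bottleneck, automate bead cleanups first.

Lock the software version, settings and panel of normals, built from 20 or more donors across operators and reagent lots. Let clear results pass automatically, and flag those with high noise, values near the limit, competing ploidy solutions or disagreement with earlier draws. Write down the rules for overriding a fit, train a second reviewer, and audit about 10% of automatic passes.

Before switching, test these rules on archived runs and split about 20 samples across operators and days. That also tells you how large a change between draws must be to count as real. Keep spare aliquots for checking new reagent lots.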